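Treating two candidates identically can favour one of them, because they may need different things. Give lymphatic cells the serum-free mixture in which blood vessel cells form tubes, and you mostly get solid cords, possibly through excess contraction. Add the right drugs, and hollow networks appear. What looked like a limit of the cells belonged partly to the test.

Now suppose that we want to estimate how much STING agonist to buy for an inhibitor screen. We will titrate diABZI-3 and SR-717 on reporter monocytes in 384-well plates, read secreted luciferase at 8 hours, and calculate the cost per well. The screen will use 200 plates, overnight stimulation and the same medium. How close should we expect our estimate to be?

Again we are judging an unlike pair under one condition, which need not serve both equally. The agonists are our two cell types, and the eight hours are our medium. Analogy can't tell us which will suffer, but diABZI-3 happens to be the slower, for reasons nobody has established. Its EC50 can drop about a hundredfold by the next day, while SR-717's roughly halves. We would overprice diABZI-3 and probably overdose the screen.

No supplement is called for here. The potency ratio changes with readout time, so we must measure that change. Run complete curves at 8 hours and at the screen's endpoint, with room for a hundredfold shift. Confirm the difference in onset by following STING phosphorylation at each compound's 8-hour EC80. Then place the order using the curves that match the screen's duration.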